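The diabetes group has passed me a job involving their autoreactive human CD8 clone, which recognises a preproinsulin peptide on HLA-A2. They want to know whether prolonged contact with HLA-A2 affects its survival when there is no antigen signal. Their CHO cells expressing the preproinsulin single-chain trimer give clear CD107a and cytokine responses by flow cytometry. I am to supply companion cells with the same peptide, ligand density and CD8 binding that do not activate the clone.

The choice of substitution matters most, and mine is V152E. K66A is the better-known way to disrupt A2 recognition, but a hotspot for other peptides may only weaken this interaction, and T cells can respond to weak ligands. It can also lower surface expression, perhaps by loosening peptide binding, and the tether is no guarantee against that. I could end up attributing survival to CD8 contact when residual signalling was responsible.

1. I will change valine 152 to glutamate in the preproinsulin trimer, counting from the first residue of the mature heavy chain. If resources allow, I will make other helix mutants alongside it. All need the cognate peptide so that lost recognition is visible.

2. I will transiently transfect CHO cells, include wild-type and untransfected controls, and add the clone for about three hours.

3. I will measure CD107a, IFN-γ and TNF, rejecting any mutant that leaves even one above the untransfected level.

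4. I will sort stable clones with high HLA-A2 expression, match them to wild type and repeat the coculture. Abundant ligand may expose activity that the transient screen missed.

5. If I verify peptide display with a TCR-like antibody, I will also stain an irrelevant-peptide trimer, since these antibodies can cross-react at high density.

6. I will put the mutation into a nonstimulatory trimer and coexpress it with a small amount of wild-type agonist. A stronger response than with that amount of agonist alone, known as coagonism, will indicate retained CD8 function.

My handover note must explain that the evidence for V152E is narrow, comes from CHO trimers and rests on activation rather than binding. Each new TCR needs these checks, and other alleles may behave differently. Residue 152 borders the groove, so the peptide may sit differently. The mutant can also amplify responses to agonist on the same cell, so the group should not treat it as inert in mixed presentation.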